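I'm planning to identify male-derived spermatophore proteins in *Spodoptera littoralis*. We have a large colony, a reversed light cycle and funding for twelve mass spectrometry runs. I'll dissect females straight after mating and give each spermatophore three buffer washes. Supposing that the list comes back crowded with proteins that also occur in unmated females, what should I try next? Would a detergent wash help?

I would look at where the sample forms before washing it harder. When something solidifies in contact with another source of protein, foreign material may end up within it, and stronger cleaning can strip genuine components too. Your shared proteins could be hers, his or both, so neither detergent nor crossing them off would reliably recover his contribution.

Ask instead whether she has to stay until the end. In the related *S. exigua* she does not: remove her five minutes into copulation, and the male goes on to finish the spermatophore externally. The reason isn't known, and kinship is only grounds for trying it.

Before spending more runs, gently separate a few virgin pairs at five minutes. Keep the males in clean pots, record when growth stops, and compare the bulb, neck and filling with naturally formed ones. If your males don't finish, stay with immediate dissection. If they do, snap-freeze promptly, extract with protease inhibitors and include semi-tryptic peptides in the search, because cleavage persists in external *exigua* spermatophores, apparently through the male's own enzymes.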